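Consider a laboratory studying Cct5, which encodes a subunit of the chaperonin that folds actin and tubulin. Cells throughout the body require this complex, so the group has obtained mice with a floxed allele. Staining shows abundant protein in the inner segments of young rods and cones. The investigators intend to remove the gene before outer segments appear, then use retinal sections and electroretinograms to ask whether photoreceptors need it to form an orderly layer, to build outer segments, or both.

Use the 219-kb bacterial artificial chromosome driver, BAC-Crx-Cre. The similarly named 12-kb promoter Crx-Cre also recombines in the retinal pigment epithelium (RPE) and brain. With an essential gene, it can produce retinal whorls, stunting, and early death, exaggerating the photoreceptor requirement. The BAC driver can preserve layering and growth while still revealing failed outer segment formation. Electroretinograms may collapse with either line and cannot distinguish them. Because the evidence comes from one gene pair, confirm the construct with the supplier and check that a tdTomato reporter labels photoreceptors but spares the RPE.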